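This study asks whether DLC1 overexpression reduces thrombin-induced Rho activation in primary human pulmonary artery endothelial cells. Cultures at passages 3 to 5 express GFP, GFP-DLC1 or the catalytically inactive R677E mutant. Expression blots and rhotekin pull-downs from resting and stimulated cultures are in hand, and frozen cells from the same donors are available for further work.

**Primary outcome.** We will measure basal recruitment of dT-2xrGBD, a relocation sensor for endogenous Rho-GTP, by total internal reflection fluorescence microscopy. Pull-downs alone risk a false negative, because DLC1 can suppress this pool without reducing total RhoA-GTP.

**Acquisition.** Cells expressing low sensor levels on fibronectin-coated glass will be imaged at matched density, fixed angle and locked focus. Frames will be 10 seconds apart, spanning 3 minutes before and 12 minutes after thrombin.

**Analysis.** Each footprint's background-subtracted mean intensity will be divided by its prestimulus mean. Ratios at 2 minutes will be compared across at least three independent experiments. A pilot will set sample size, since existing effect estimates rest on few cells. Vehicle, footprint tracking and an inert membrane marker will check for movement artifacts.

**Decision rule.** A flattened wild-type response, with rises in both controls, will indicate GAP-dependent inhibition. Preserved bulk activation, assessed alongside total RhoA, will support calling it local. These ratios will not support claims about resting activity, isoform identity or action at adhesions.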